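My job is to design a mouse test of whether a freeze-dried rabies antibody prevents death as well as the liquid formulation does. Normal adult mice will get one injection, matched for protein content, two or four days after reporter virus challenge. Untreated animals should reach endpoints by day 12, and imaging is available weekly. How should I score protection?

I would be judging a lasting benefit from a supply that is never replenished. Two suppressants can look identical while both are plentiful, and differ only when they run low and surviving agent regrows. If drying shortened this antibody's life in the body, an early count could pass an inferior product.

A single injection may just shift rabies later, even in normal mice, so clean scans and health after day 12 won't do. Virus can come back two to three weeks after dosing, with deaths more than two months after infection. Other groups' findings conflict, so I need to check our model.

I'll score survival at four months, scan the inoculation site, spine and brain weekly, measure both half-lives, and test survivors' brains by quantitative RT-PCR. Day 2 will probably protect better, but there are faint indications that the order can flip, so I'll compare formulations within each dosing day.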